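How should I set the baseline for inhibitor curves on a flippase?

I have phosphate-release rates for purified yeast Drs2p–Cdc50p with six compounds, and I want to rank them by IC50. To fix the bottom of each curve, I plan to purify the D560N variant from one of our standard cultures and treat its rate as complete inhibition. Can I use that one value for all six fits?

Your rates come from the flippase plus any contaminating ATPases, so a shared baseline needs a preparation comparable to wild type. Mutating the phosphorylated aspartate undermines that: D560N sharply reduces expression, and hence yield, of both subunits. Accompanying contaminants fall too, while concentrating the sample can inflate other background. Either can shift your IC50s.

Use the dephosphorylation mutant E342Q, which is inactive but purifies normally with Cdc50p. The yield evidence is only qualitative, so compare both subunits in eluates from equal culture volumes. Share the baseline only if no compound changes E342Q's rate.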